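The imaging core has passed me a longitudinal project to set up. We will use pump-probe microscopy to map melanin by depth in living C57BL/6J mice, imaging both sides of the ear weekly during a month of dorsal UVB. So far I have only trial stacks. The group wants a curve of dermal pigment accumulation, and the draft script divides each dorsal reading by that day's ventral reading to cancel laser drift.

That division only works if the ventral dermis holds still. With repeated irradiation of one face, it can lose melanin as the exposed dermis gains, leaving their total about the same. My curve would climb partly because its denominator was shrinking. As a matter of arithmetic, a rise by half over a fall by half looks like a tripling.

I will correct drift with a stable physical standard and ask for matched sham mice, anesthetized and imaged on the same days. In each stack I will separate epidermis from dermis and integrate the dermal signal through its depth, per unit of ear surface, so that thickening does not dilute it.

After averaging within mice, I will call the weekly dorsal and ventral group means D and V, and the sham means D0 and V0. I will plot D/D0, V/V0 and (D + V)/(D0 + V0) with confidence intervals. Only the last can show overall accumulation.

Evidence for the ventral decline comes from a single laboratory, so I will let V/V0 tell me whether and when it occurs.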